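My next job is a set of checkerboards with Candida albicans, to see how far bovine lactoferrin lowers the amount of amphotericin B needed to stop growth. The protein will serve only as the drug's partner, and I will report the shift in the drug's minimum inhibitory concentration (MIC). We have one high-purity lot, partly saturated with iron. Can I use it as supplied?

What matters here is that I am measuring only the combination with amphotericin B. If I wanted lactoferrin's own potency, I would compare my lot with another source, since pure material can lag dairy powder about eightfold despite equal iron depletion. Synergy with this drug in Candida, though, varies little between sources and persists after iron loading. Neither the grade nor the iron in our bottle gives me a reason for dialysis or another purchase. I will write down the lot number and run the checkerboards with it as supplied.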